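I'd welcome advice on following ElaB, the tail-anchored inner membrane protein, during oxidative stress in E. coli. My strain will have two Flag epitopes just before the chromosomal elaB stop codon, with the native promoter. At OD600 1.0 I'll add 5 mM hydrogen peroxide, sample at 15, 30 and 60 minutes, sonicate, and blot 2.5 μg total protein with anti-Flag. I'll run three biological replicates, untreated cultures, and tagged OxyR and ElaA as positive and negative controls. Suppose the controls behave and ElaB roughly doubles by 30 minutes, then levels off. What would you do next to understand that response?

A doubling relative to untreated cultures suggests that peroxide induces elaB, with the plateau reflecting a new steady state or the fading of the stimulus as catalase clears the peroxide.

The charged Flag epitopes do sit beside the membrane anchor, and might affect how ElaB works. But you are measuring its abundance, driven by the native promoter, in total lysate. Any constant effect on activity, insertion or stability is shared by treated and untreated cells. To create a false doubling, the tag would have to change ElaB production or turnover specifically after peroxide, and nothing here suggests that.

I would therefore accept the induction and look for its regulator. Measure elaB mRNA by RT-qPCR at about 0, 5, 10 and 30 minutes, then repeat the RNA and protein measurements in oxyR and rpoS deletions, at a dose those sensitive strains survive. If a deletion removes the fold increase, complement it and test the candidate promoter site by mutation. Your tagged strain is a suitable readout for that work.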